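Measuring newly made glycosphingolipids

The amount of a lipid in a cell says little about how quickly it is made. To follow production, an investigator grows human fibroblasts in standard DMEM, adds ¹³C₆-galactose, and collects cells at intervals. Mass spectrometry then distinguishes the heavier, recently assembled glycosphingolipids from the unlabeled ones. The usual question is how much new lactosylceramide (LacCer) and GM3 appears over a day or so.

The medium's 25 mM glucose outnumbers the usual 2.5 mM tracer tenfold, and that excess should be left in place. Removing some or all of it looks like a way to enrich the label, but reportedly yields much less labeling. Galactose enters by a separate pathway, whereas glucose supplies energy and building blocks, so restriction probably slows assembly more than it improves enrichment.

Add the tracer in fresh growth medium without starving the cells, sample between 7 and 38 hours, and extract with internal standards. For singly charged LacCer and GM3, record precursors 6.02 and 12.04 above the unlabeled m/z and add their signals. The heavier form should predominate, because an epimerase turns labeled UDP-galactose into UDP-glucose and both hexoses become labeled. Counting only the lighter form understates incorporation by a factor of three or more.

The glucose effect is thinly documented, and its explanation is unproven. Anyone needing physiological glucose should first label for 24 hours at 0, 5 and 25 mM with equal tracer, then examine both the fraction labeled and the amount per milligram of protein.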